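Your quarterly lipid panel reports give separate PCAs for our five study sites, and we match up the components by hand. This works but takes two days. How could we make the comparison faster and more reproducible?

Fit one reference PCA and project every site onto it, so the components mean the same thing everywhere and there is nothing to match.

1. Choose a reference period with good QC, such as the last four quarters. Harmonise units and log transform skewed measures such as triglycerides.
2. Centre within site, scale by the pooled within-site standard deviations and fit the PCA, so that site offsets don't define the axes. Choose the component count by parallel analysis.
3. Save the loadings, scaling values and overall reference means. Apply these unchanged each quarter, which keeps site differences and drift visible.
4. Have the same script fit each site's own PCA, align it to the reference by Procrustes rotation and report Tucker's congruence. Values of .95 or more can pass automatically. Each PCA absorbs its own noise, so even identical components can score lower. In that case, investigate if the reference loadings explain appreciably less of the site's variance than its own PCA with equally many components, using past quarters to judge the usual gap.

If the separate PCAs must stay as they are, automate just the matching. In R, solve_LSAP in the clue package can maximise absolute congruence with the reference, after which you flip signs as needed. Components with similar eigenvalues can blend, so compare those as a set.

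Before switching, run the script on two quarters you matched by hand. Once they agree, the job should take minutes, plus reviewing any flags.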